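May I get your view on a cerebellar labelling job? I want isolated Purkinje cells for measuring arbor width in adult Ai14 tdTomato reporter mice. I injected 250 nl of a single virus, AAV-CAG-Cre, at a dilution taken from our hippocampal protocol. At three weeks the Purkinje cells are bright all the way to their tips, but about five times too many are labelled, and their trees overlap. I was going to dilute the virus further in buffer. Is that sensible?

A hasty diagnosis would blame an unbalanced viral mixture and warn you off dilution, but your plan is sound. That warning belongs to two-virus systems in which leaky TRE-Flpe must activate a separate tTA amplifier. There, the required ratio varies greatly by cell type, and diluting both viruses can make activation collapse.

You inject one virus with a constitutive promoter, and every cell already carries the reporter in its genome. Once Cre removes the stop cassette, tdTomato expression no longer depends on viral copy number. There is no amplifier to keep concentrated and no ratio to set, so dilution should give fewer cells of similar brightness.

Go ahead with a fivefold further dilution in your usual buffer, flanked by threefold and tenfold dilutions, since cell counts need not scale exactly with dose. Keep the 250 nl volume, coordinates and three-week interval unchanged, and inject replicates. Cut sagittal sections so that the trees lie flat, choose the dilution that leaves neighbours clearly apart, and measure only arbors contained within the section.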